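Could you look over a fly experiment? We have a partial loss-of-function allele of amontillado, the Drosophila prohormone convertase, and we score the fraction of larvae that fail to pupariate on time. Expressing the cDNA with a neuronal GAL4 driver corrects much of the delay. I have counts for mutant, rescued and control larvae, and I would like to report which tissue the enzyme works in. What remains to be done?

You still need to remove the enzyme tissue by tissue, because your rescue only shows that a neuronal supply can help. In C. elegans, convertase transgenes sometimes work from tissues with no detectable substrate, possibly through secretion. That evidence is thin, and other labs find rescue confined to particular neurons, so check what happens in flies.

1. Map the enzyme and its candidate substrates separately.
2. Drive the cDNA in substrate-producing cells, other native sites and a tissue that lacks the enzyme. Any of these might rescue, so use siblings without the rescue transgene as negative controls.
3. Calculate rescue as (M − T)/(M − B), using the delayed fractions in mutant (M), transgenic (T) and control (B) larvae. Compare expression levels before ranking drivers.
4. Most importantly, knock out or deplete the endogenous enzyme in each native tissue, verify the loss and score pupariation. Repeat the rescue near native expression levels.

If neuronal removal reproduces the delay, you can report a neuronal requirement, even if other tissues also rescue.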